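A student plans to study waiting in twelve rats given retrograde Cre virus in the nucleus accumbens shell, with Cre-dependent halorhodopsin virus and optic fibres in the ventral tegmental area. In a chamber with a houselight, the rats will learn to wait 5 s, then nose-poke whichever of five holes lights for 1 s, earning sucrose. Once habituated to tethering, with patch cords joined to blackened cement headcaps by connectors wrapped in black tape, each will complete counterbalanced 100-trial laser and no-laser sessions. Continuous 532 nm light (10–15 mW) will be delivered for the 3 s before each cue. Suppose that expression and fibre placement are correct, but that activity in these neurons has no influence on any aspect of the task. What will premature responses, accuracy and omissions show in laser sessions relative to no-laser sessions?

Let's follow the light, since with these neurons irrelevant, it is the only thing that differs between sessions. It leaves the laser, runs down the patch cords, crosses the connectors and enters the brain. The rats are tethered and habituated, so cable drag gives us no difference.

The first place we could lose some is at the connectors. Rats see green well, and a glow starting 3 s before every cue could serve as a timing signal, shifting premature responses, or distract from the holes. But it would have to be visible, and here the connectors are taped and the cement is blackened, which closes the main exits. The houselight also keeps the rats light-adapted, so any faint remainder has little contrast. Masking a lit hole is even less likely, because the laser stops as the cue begins.

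Next, the light leaves the fibre tip. Could it reach the retina from inside? At 532 nm it is strongly scattered by tissue and absorbed by haemoglobin, so most is gone within roughly a millimetre or two. The eyes are more than a centimetre from the ventral tegmental area, leaving very little to see.

Finally, the absorbed light becomes heat, which could affect neighbouring neurons that our assumption doesn't cover. As a rough estimate, 10–15 mW for 3 s warms tissue near the tip by a degree or so at most, with cooling between trials. That can nudge local firing, but to move our scores it would have to disturb enough task-relevant cells, and such brief, local warming probably won't.

So we expect premature responses, accuracy and omissions to be essentially the same in laser and no-laser sessions, with counterbalancing spreading any practice effects across both. Opsin-free rats would be the usual way to confirm that a positive result came from inhibition, but nothing here predicts a laser effect by itself.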